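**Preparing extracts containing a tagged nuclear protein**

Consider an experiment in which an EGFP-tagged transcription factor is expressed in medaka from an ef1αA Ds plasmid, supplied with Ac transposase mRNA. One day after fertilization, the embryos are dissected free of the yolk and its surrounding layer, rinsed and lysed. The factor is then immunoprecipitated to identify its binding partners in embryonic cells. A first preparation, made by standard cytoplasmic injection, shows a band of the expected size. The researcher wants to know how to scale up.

Continue with cytoplasmic injection and increase the number of eggs.

The choice of site depends on what enters the lysis tube. When medaka eggs are homogenized whole at one day, protein made outside the embryo adds to the yield. An ef1αA Ds plasmid with Ac mRNA is then best placed in the yolk, where it gives some three to four times the activity at a modest cost in survival. No comparable benefit occurs with β-actin plasmid or capped mRNA.

In this experiment, the yolk and its surrounding layer are discarded, and the factor must meet its partners inside embryonic cells. Because material moves poorly from yolk into the medaka embryo, the conventional site is the right one.

1. Estimate the number of embryos required from the first preparation, allowing for deaths, weak expression and losses during dissection.
2. Prepare the mixture that has already worked. A reasonable composition is 10 ng/µL plasmid and 100 ng/µL Ac mRNA. Avoid scaling up by concentrating the DNA, which can reduce survival.
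3. Collect freshly fertilized eggs, remove their attachment filaments, and settle them in agarose grooves.
4. Rotate each one-cell egg until the cell faces the needle. Enter the cytoplasm and deliver the same volume as before.
5. Culture at 28°C for one day, removing dead eggs.
6. Select normally developing embryos with fluorescence in the body. A signal confined to the yolk does not qualify.
7. Dissect and rinse the embryos, pool them in cold lysis buffer with protease inhibitors, and clear the extract.
8. Immunoprecipitate the factor, processing uninjected embryos and embryos expressing EGFP alone in parallel to identify nonspecific binding.

Before analyzing the partners, check a small portion of each extract by immunoblotting. The relevant measure of yield is the amount of intact tagged factor recovered from the dissected tissue.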